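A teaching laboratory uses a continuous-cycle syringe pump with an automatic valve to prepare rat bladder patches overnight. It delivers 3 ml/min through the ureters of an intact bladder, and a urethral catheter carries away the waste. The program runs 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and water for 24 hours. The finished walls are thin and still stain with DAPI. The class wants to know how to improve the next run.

**1. Should the class program a longer SDS step?**

No, drainage comes first. A syringe pump keeps delivering against a narrow outlet, so the bladder fills. Filling leaves more DNA and removes half or more of the collagen and glycosaminoglycan. Further SDS deepens the matrix loss for little extra cleaning. Stretching and DNA settling out of pooled fluid are the suspected causes, though neither is confirmed.

**2. What exactly should they change?**

They should take a new bladder, omit the catheter and cut away the apex. With the same program, liquid should enter both ureters and fall freely from the opening. Before leaving it overnight, they should watch for bulging or pooling and clear or extend the cut as needed.

**3. How will they know it worked?**

Nuclear staining should be absent, with thickness, collagen and glycosaminoglycans resembling those of untreated bladder. They should also divide DNA per wet milligram by (1 − water fraction). At 80% water, this multiplies the figure by five. A result above 50 ng/mg may call for nuclease treatment.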